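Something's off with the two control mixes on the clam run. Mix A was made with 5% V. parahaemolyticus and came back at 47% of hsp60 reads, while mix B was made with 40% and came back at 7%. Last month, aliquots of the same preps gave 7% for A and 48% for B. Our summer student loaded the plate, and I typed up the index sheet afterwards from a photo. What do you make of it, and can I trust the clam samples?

A and B have almost certainly been swapped: reversed, they read 7% and 47%, against 7% and 48% last month. The assay looks fine, but hold off trusting the clam labels until you know whether the error stops at those two.

1. Check the index sheet against the original photo and index layout, as that's quickest. If it's a transcription error, check every row, correct it and demultiplex again.
2. Ask the student to walk through the loading, and look at the aliquot labels. Two exchanged tubes would leave the clams unaffected.
3. See whether a reversed strip or rotated sample or index plate would exchange those positions. That would move clams too. Blanks with plenty of reads, or clam wells with almost none, are good clues.

If the records show an isolated swap, document the correction and use the data. Otherwise, reamplify six to eight clams with distinctive profiles from the original extracts, spread across the plate and including the controls' neighbours. Matching profiles would reassure me, while any mismatch would justify redoing the plate.

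Next time, place controls and blanks asymmetrically and load from a printout of the finished index sheet.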